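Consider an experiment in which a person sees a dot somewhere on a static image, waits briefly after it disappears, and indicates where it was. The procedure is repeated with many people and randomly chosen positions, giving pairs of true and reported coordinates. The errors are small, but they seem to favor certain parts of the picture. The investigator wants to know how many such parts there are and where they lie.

Suppose position x leaves a noisy trace m. A viewer with prior p samples a response r from the posterior, p(r|m) ∝ p(m|r)p(r). One reproduction therefore follows

T(r|x) = ∫ p(r|m)p(m|x) dm.

This step moves dots only slightly. Fitting four prototypes to it imposes a count on a weak signal, whether they sit in quadrants or corners.

Now average over targets drawn from the prior:

∫ T(r|x)p(x) dx = ∫ p(r|m)p(m) dm = p(r).

The prior is stationary, so repeated reproduction converges to it, provided viewers share it and sample this way.

Accordingly, start about 500 chains uniformly and hand each response to a new viewer for about 20 rounds, continuing if the distribution is still changing. Smooth the endpoints with Gaussian kernels about 0.025 of image size wide for shapes, or 0.04 for scenes. Expect graded regions near edges and vertices. Count peaks that survive halving the set of chains and varying the kernel, and state exposure and smoothing, since both affect the count.

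Unbiased responses also collect where noise is low. Before claiming attraction, test whether neighboring errors align more often than chance.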